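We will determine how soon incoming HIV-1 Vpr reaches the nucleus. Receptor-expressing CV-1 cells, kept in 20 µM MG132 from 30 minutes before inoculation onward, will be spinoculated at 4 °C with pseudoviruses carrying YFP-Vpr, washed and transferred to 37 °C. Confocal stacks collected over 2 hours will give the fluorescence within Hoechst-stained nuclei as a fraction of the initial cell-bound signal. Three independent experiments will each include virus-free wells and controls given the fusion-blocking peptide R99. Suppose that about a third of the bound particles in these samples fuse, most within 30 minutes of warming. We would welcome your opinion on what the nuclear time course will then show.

Let's sketch the route first. A particle fuses, its contents meet the cytoplasm, and much of its YFP-Vpr leaves the core over minutes. Vpr is small and nucleophilic, and even with YFP attached it can enter nuclei without waiting for the capsid. Fusion should therefore set most of the pace.

Now suppose we got the timing wrong with clean virus-free and R99 controls. Both contain MG132 and neither delivers Vpr, so they cannot reveal a drug effect on import. To mislead us, MG132 would have to shift a fast transport step by tens of minutes. Proteasome inhibition can eventually disturb transport through stress and ubiquitin depletion, but our exposure is only a few hours, and most delivery occurs early. Its likelier effect is to preserve the signal, affecting the late plateau more than the rise. A drug-free arm would be needed only to claim that the plateau is the same in untreated cells.

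The other blind spot is what we count as nuclear. Particles lying just above or below a flat CV-1 nucleus can spill into its mask. However, these are bright puncta that we can exclude in the stacks, whereas imported Vpr should be mostly diffuse, and R99 would reveal much of this background. It is unlikely to imitate a sustained, fusion-dependent rise.

We should therefore see nuclear fluorescence appear within roughly 10 to 20 minutes of warming, follow fusion with a short lag and level off at around an hour. The plateau should approach, but probably fall short of, a third of the initial cell-bound signal, assuming that fusing particles carry typical amounts of label. R99 samples should stay near baseline. This gives us the arrival time of released, tagged Vpr, which should not be read as the arrival of cores or viral genomes.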